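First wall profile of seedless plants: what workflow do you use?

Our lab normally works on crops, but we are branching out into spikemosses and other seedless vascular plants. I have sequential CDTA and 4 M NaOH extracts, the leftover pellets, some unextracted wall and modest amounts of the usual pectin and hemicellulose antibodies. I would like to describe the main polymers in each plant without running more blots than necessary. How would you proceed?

Give the spikemoss NaOH extracts first claim on every pectin antibody, including JIM5, LM19, LM5 and LM6. The familiar habit of looking for pectin in CDTA can miss most of the signal, because these plants release homogalacturonan, galactan and arabinan epitopes effectively only in alkali.

Don't cut JIM5 on the grounds that NaOH removes the methyl esters it prefers. It can still recognize homogalacturonan after extraction at 4 M. Experience differs between labs, which is why LM19, a probe for unesterified homogalacturonan, belongs next to it.

Then work through the rest in order.

1. If you have enough antibody, probe the spikemoss CDTA extracts too. The evidence is semi-quantitative and rests mostly on one species, so it is worth confirming the pattern in yours.

2. Save blots by running xylan, xyloglucan and mannan antibodies on NaOH alone for spikemoss. Extend that shortcut only to verified material, since some plants release plenty of mannan or xyloglucan into CDTA.

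3. For your other untested species and tissues, try both antibody sets on both extracts before cutting anything.

4. Work out NaOH signal / (CDTA signal + NaOH signal) for each antibody, from unsaturated spots representing the same starting wall mass. Drop an extract only if it contributes negligibly time after time. This number is not a fraction of polymer mass, and you cannot infer native esterification from NaOH spots.

5. Check surprising signals by pretreating arrays with rising doses of an enzyme specific for that polymer, alongside buffer controls. Real signal should fade or vanish.

6. Before describing any plant as poor in pectin, measure sugars in the unextracted wall, both extracts and the pellet. A lot can stay behind in spikemoss, and extracting for longer won't cure that. Immunolabeling sections can show pectin that never came into solution.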